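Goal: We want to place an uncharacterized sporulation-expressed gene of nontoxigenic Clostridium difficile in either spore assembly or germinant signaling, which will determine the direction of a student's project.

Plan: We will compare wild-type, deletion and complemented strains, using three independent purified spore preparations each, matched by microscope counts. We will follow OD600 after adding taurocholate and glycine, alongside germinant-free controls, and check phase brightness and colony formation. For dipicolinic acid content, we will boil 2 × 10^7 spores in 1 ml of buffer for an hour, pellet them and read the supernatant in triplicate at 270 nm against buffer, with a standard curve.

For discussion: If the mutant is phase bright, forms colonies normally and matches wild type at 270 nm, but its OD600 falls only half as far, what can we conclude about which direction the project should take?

A halved fall in OD600 could mean that only half our spores germinate, or that all of them germinate but each loses less refractility. The first would lean toward signaling, while the second could arise if the spores were assembled with less dipicolinic acid. Our interpretation therefore rests heavily on the match at 270 nm.

Boiling for an hour should release essentially all the dipicolinic acid, so incomplete extraction is not a major worry. However, it can also release nucleotides, nucleic acid fragments and proteins from the spores and any adhering debris. These can stay in the supernatant and absorb near 270 nm, and neither a buffer blank nor a pure standard curve corrects for them. At a few tenths of a femtomole per spore, we would expect only several micromolar dipicolinic acid, giving an absorbance of a few hundredths. Background could easily rival that, particularly if a defective coat makes the mutant shed more material. Triplicate readings would simply repeat the same bias.

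The other observations do not close the gap. Spores with a partial deficit can still look phase bright and form colonies, and plating allows so much time that slow germination can also go unnoticed. Matching by microscope counts makes unequal input unlikely, the germinant-free controls cover settling and spontaneous germination, and successful complementation would tie the phenotype to our gene. None of those tells us which process is affected.

Even normal content would leave alternatives. In this organism, germinant sensing activates cortex hydrolysis, which then permits dipicolinic acid release, so an altered cortex could blunt the OD change despite intact signaling. We can be fairly confident that the proposed result would not justify choosing either direction.

We should hold off assigning the project and measure dipicolinic acid by terbium fluorescence, comparing boiled totals with release after germinant addition in the same preparations. Alongside that, we should count the fraction of spores turning phase dark. A low total with nearly all spores responding would send the student toward assembly. A normal total with many spores remaining bright would make signaling the better working hypothesis, with a cortex defect still possible.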